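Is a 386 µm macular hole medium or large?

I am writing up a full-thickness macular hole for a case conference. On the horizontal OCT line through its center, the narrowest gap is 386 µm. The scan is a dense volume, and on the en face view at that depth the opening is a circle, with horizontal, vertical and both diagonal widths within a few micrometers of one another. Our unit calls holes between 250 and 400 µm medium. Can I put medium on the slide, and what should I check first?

Yes, report it as medium at 386 µm.

A horizontal reading this close to 400 µm can mislead when the hole is oval. The size you want is the narrowest gap within the widest meridian, and an oval's long axis usually lies away from horizontal. Horizontal lines then cut across a shorter direction, and packing them closer together does not change that. If the shape were unknown, I would flag your hole as possibly large.

Your en face view settles the matter, because the opening is circular at its waist. The diagonals are useful here, since an oval tilted at 45° can have equal horizontal and vertical widths. With all four agreeing, any central section gives essentially the same answer. Adding a correction would only overstate the size.

The ordinary measuring routine is enough:

1. Confirm that the volume has no motion breaks through the hole, and step through the neighboring lines to verify that yours is the central one. An off-center cut reads short even in a circle.
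2. Switch to the 1:1 µm display so that the image is not stretched vertically.
3. Place the caliper across the narrowest gap, parallel to the retinal pigment epithelium. Do not use an operculum as an edge.
4. Document the shape by dividing the width perpendicular to the widest direction by the widest width. Yours will be almost exactly one.
5. Report the raw value, the scan mode and the group together.

If you want to know your own precision, reread a set of holes some weeks later with the first values hidden. Plot the differences against the means, and double the standard deviation of the differences. Expect around 25 µm with experience and up to about 60 µm while training.

Your slide can say, "The hole is round and medium-sized, measuring 386 µm on a dense horizontal volume."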